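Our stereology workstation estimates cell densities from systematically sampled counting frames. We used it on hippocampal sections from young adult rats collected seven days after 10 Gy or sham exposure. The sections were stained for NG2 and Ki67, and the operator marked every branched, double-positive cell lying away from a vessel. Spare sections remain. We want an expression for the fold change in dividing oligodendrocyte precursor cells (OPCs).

First stain the spare sections for Iba1, NG2 and Ki67 together, and exclude Iba1+ cells from the OPC count. The reason follows from what enters a counting frame. Dividing microglia can carry NG2 and retain their branches in unlesioned tissue, so the marked density is P = O + M, where O represents dividing presumptive OPCs and M represents dividing NG2+ microglia.

Define c = M/P. Measure it in each group as the Iba1+ fraction of nonvascular NG2+/Ki67+ cells, requiring label around the nucleus in confocal planes about 0.5 µm apart. Then O = P(1 − c), and dividing treated by sham gives:

OPC fold change = (P_treated/P_sham) × (1 − c_treated)/(1 − c_sham).

The final factor cancels only if contamination is equal. That is unsafe to assume, because dividing microglia rise roughly eightfold at this age, dose and interval, generally outpacing OPCs. Unbiased sampling cannot repair mistaken identity. The share of dividing microglia carrying NG2 is not established, so c must come from your own sections.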